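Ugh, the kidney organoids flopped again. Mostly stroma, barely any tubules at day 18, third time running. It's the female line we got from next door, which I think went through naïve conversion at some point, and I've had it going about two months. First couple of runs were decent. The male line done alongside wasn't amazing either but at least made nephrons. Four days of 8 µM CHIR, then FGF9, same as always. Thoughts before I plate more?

My best bet is that the female line has drifted over two months, so thaw an early vial before plating more.

1. X inactivation may have eroded, which is common with passaging, including after naïve conversion, and can skew differentiation. Compare XIST by qPCR in early and current cells. Loss rarely reverses, so replace the culture.
2. The CHIR optimum may have shifted. Try 6, 8 and 10 µM for three or four days at a fixed seeding density.
3. Reagents may be tired, given the mediocre male run. Use fresh CHIR and FGF9, with 1 µg/ml heparin.

Run early, current and male cells together at small scale. If only the current culture fails, retire it. If both female cultures fail, check copy number and ask next door for pre-conversion stock.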